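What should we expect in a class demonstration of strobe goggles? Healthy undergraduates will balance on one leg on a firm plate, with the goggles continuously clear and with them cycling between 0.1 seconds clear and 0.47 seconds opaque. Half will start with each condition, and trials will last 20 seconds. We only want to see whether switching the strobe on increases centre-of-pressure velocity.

**Best answer:** You might worry about the goggles' weight, but students wear them in both conditions.

A device that changes two things together can scramble the ranking of its settings. Higher strobe levels block more vision while flickering more slowly, so healthy sway plateaus by about 50% occlusion, and the faster level may be worse in ankle instability.

That matters when you rank levels or attribute an effect to occlusion alone. You're only asking about on versus off. Your setting may well lie on the plateau, but the plateau is far above baseline. Expect average velocity to rise by nearly half. Run the demonstration as planned, calculate 100 × (strobe − clear)/clear for each student, and compare the conditions with a paired test.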